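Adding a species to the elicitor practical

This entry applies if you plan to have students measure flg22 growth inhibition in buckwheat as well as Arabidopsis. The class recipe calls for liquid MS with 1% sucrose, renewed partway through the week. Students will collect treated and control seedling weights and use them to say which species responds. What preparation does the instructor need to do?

1. Pilot two protocols side by side: the class recipe, and sucrose-free medium that is never renewed. In breadseed poppy, the first hides most cultivars' responses, while the second reveals a weight reduction of about a quarter. Whether buckwheat shares this problem needs testing.

2. Make both changes in the second protocol, because the responsible one has not been identified. Keep MS strength and vitamins equal to avoid adding further differences.

3. Include peptide and water groups under each protocol, since the medium itself affects growth. As a starting point, borrow the poppy treatment of 5 µM flg22 for 5–7 days.

4. Weigh at least eight seedlings per group, compare each with its matching water control, and repeat independently, because seedling variation can obscure a modest effect.

5. Keep Arabidopsis on its working recipe. It demonstrates peptide activity, though it cannot validate conditions for buckwheat.

6. If both protocols are negative, check the reactive oxygen burst before describing buckwheat as insensitive. Otherwise, give the class the protocol that shows repeatable inhibition.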